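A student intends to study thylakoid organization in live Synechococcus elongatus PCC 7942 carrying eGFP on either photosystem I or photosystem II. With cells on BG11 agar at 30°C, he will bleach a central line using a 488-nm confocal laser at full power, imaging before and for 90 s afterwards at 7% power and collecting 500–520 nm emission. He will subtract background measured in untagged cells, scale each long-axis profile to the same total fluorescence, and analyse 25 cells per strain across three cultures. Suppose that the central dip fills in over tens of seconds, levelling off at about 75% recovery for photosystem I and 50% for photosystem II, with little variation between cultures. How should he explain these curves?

A bleached line refills when fluorescent molecules move in, although eGFP returning from a temporary dark state could also contribute. After a strong 488-nm bleach, however, that return is normally a small fraction of the loss, far short of 50–75%. Both strains also share the fluorophore and illumination, so it would not explain their 25-point difference. Scaling each profile corrects for general fading during imaging.

He should therefore explain the curves as lateral diffusion of tagged complexes within the thylakoids. Roughly 75% of photosystem I and 50% of photosystem II are mobile, while the remaining quarter and half are effectively immobile over 90 seconds, consistent with more photosystem II being held in place.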